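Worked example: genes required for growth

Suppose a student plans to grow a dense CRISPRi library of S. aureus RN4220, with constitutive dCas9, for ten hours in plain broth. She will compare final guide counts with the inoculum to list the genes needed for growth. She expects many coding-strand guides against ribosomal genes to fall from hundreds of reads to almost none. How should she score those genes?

Coding-strand guides repress strongly, so those against highly essential genes can vanish from a pool while mild template-strand guides persist. This causes trouble when treated and untreated cultures are compared, because a guide absent from both says nothing about the drug.

Here the comparison is between the start and end of untreated growth, and disappearance is the very signal being sought. The student should calculate normalized log2(final/initial) for coding-strand guides, adding a small pseudocount to handle zeros. She should then call genes depleted well beyond the intergenic controls as required for growth.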